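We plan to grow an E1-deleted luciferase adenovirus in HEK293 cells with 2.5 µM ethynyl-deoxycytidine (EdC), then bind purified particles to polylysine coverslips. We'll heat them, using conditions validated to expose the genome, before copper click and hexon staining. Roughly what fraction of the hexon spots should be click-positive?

Most people would worry about the capsid shutting out the dye, but your validated heating covers that. I'd look earlier, where you rely on living cells to turn an analog into a usable nucleotide. That takes host enzymes, and what one line converts readily another may barely touch.

HEK293 cells replicate the vector without putting useful amounts of EdC into its DNA, probably because their kinases are too selective. Replication compartments stay near background, so I would expect almost no positive particles. You might mistake them for empty capsids, and no further heating would help.

Grow the stock with 5-vinyl-2′-deoxyuridine (VdU) instead, from 4 hours after infection to harvest. First titrate up to 50 µM in a HEK293 pilot, checking staining and infectious yield. Stain fixed particles with fresh 50 µM acridine orange–6-methyl-tetrazine for 4 hours at 37°C, without heat opening. This intercalating probe succeeds where ordinary tetrazine dyes fail. Then measure your fraction, setting the threshold with identically stained unlabeled particles.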